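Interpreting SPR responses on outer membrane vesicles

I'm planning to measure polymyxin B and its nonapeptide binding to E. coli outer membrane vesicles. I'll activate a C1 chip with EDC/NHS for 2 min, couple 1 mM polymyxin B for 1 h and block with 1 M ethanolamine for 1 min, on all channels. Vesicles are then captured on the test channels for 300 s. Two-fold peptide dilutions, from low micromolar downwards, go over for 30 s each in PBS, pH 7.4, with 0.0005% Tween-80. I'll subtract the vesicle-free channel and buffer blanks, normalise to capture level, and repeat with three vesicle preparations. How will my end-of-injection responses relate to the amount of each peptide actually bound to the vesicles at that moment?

SPR responds to mass near the surface, so I need to consider what else could survive the subtraction. Cationic peptides could stick to the chip's carboxyl groups, and because vesicles cover part of the test surface, the reference could then overcorrect. To matter, that mismatch would have to be a sizeable fraction of vesicle binding. But C1 is flat, with no dextran reservoir, and coupled polymyxin puts positive charge on every channel, discouraging adsorption. Against vesicles rich in LPS, I expect a small residual at low micromolar concentrations, and the raw reference trace will show its scale.

The ethanolamine block is short, but after an hour with 1 mM polymyxin, most activated esters should have reacted or hydrolysed, leaving little to couple dilute peptide in 30 s.

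Could free peptide dislodge vesicles and subtract mass? Each vesicle is held by many contacts, so brief injections are unlikely to release much. A trace falling below its starting baseline would flag this.

I expect the corrected responses to be approximately proportional to the mass of peptide bound per amount of vesicle at that moment, whether or not equilibrium has been reached. To compare molecule numbers, I would divide by molecular mass, about 1,200 for polymyxin B and 960 for the nonapeptide.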